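Blank lanes for every purified histone would, on a quick reading, mean that a nanobody binds none of these DNA-packaging proteins. Yet it may recognise H2A and H2B only as a pair. In blots of cell extract they run close together and probably reunite, so separating them discards the real target.

My other reading concerned peptides displayed to T cells. Trimming the stretch before the nine-residue binding core from four residues to two can weaken the response, although the core is untouched. The flank possibly steadies the peptide in its holder. Both times, a tidier target loses help from its neighbours.

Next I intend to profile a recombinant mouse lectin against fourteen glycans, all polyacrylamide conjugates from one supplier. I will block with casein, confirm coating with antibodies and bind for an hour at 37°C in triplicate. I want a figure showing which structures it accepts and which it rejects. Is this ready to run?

I am offering each target in just one artificial setting, and whatever support recognition needs may be missing from it. My glycan corresponds to the lone histone or the peptide core, and the polymer and spacer replace its natural neighbours. Any such error would put true ligands among the rejects, and triplicates would simply repeat it. The comparison has a limit: I have no known partner to add back, and poor accessibility is only a guess at why carriers differ.

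So it isn't ready. A glycan that is blank on polyacrylamide can bind on albumin, and my antibodies show only that it is on the plate. I will order all fourteen on albumin too, include both glycan-free carriers, and titrate at 4°C and 37°C. I will also compare glycosyltransferase-transfected cells with empty-vector controls. A glycan gets marked "no detectable binding" only if both carriers fail at both temperatures, with working controls and no contrary result from the cells.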